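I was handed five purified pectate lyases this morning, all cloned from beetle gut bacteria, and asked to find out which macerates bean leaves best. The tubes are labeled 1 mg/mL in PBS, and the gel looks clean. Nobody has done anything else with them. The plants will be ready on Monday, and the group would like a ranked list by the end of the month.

Using these straight from the tubes is tempting, but I don't know their pH optima. An excellent acid- or alkali-loving enzyme could look dead in PBS. So I need curves first: polygalacturonate plus calcium, read at 235 nm, over pH 3.8 to 10. Then I'll dialyze each into its best buffer, dropping the phosphate because it precipitates calcium. I'll infiltrate at matched protein and calcium, each next to its own dialysate so I don't count buffer injury. There's little direct leaf evidence, so I'll check the effect with shared-buffer patches too.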